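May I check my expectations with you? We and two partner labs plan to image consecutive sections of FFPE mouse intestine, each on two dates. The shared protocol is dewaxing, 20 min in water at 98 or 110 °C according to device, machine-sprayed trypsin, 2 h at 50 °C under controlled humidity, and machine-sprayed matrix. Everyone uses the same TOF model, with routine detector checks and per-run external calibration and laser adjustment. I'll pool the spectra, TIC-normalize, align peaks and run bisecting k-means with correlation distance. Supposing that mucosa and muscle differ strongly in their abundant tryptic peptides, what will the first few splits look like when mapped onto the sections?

Bisecting k-means divides spectra along their largest differences first, and correlation distance compares peak patterns regardless of overall intensity. Strong peaks carry most of the weight, and those are where your mucosa and muscle differ.

Could laboratory or date win instead? It would have to reshape the abundant peptide pattern more than changing tissue does. Retrieval at 98 versus 110 °C will alter some yields, but the same abundant proteins should give largely the same peptides. Spraying and digestion are controlled, calibration and alignment handle mass shifts, and overall sensitivity drops out of the correlation. What remains should be smaller than your tissue contrast.

So I'd expect the first splits to follow anatomy. If you include off-tissue or lumen pixels, they will probably separate first. Then mucosa should separate from the outer muscle band, with the same cluster colours in all three labs on both dates. Further down, you may see submucosa or crypt and villus zones, along with some laboratory or date splits within a tissue type.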